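How much can a marker's reputation tell you? Fly researchers use a genetic switch called VGAT-Gal4 to manipulate GABA-releasing neurons. In larvae it also operates in insulin-producing cells, which control growth, so a change in body size can be pinned on the wrong neurons.

Likewise, O4 staining is taken to identify the myelin-forming lineage, yet a single reprogramming factor induces it in rat fat stromal cells that haven't fully converted. Each label covers more than its reputation allows, and the intended class is overcounted.

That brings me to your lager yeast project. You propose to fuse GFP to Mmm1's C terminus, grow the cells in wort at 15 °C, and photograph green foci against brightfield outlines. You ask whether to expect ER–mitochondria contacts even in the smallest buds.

Your call on each bud would hang on one label, with nothing to expose a false member of the class. Mmm1 sits in the ER, so it might cluster in the wrong place, like the fly switch's activity, or without its companions, like O4. A single such spot would make contacts seem to arrive too early.

You may see foci there, but I can't promise contacts. In laboratory budding yeast, about a quarter of cells with this tag have unexplained foci apart from mitochondria and partner subunits, while growth and averages can seem fine. I suspect yours could too. Please use Mdm12-GFP with a mitochondrial matrix marker, or check every Mmm1 focus against that marker, slice by slice, before scoring a bud as positive.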